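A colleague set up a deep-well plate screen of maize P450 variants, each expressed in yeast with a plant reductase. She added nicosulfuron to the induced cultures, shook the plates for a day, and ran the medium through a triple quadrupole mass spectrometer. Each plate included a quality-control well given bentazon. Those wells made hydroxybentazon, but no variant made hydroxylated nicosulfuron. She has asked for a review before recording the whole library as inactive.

Recording these variants as inactive could discard working enzymes. Intact yeast can miss nicosulfuron oxidation that microsomes reveal, probably through poor uptake, and bentazon wells validate only bentazon.

She should prepare microsomes and incubate them with 200 µM nicosulfuron and 1 mM NADPH at 28 °C for 20–120 minutes. Controls should include CYP81A9 on nicosulfuron, empty vector, and omitted NADPH.

Microsomes can themselves miss pinoxaden or clodinafop oxidation. For substrates unvalidated in microsomes, she should follow negatives with 24-hour whole-cell feeding beside empty-vector yeast, even when expression is confirmed.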